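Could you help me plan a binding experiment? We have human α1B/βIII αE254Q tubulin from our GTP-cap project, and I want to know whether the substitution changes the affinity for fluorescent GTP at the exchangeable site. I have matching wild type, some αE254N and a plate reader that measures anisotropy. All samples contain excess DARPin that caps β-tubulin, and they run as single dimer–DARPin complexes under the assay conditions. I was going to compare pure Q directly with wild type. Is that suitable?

Yes, use pure Q. The time to worry is when it is polymerized to stand in for the GTP cap. It then assembles too fast, curves and expands only about half as much as the best mimic, probably because the lattice amplifies a repeated perturbation. That job calls for roughly 20% Q with 80% N. Your dimers are capped and separate, so there is no lattice, and adding N would only blur the effect you want to measure.

First, remove free nucleotide from both proteins in the same way and use them promptly, since leftover GTP competes with the probe. Hold the fluorescent GTP at a low, fixed concentration and titrate each tubulin, keeping DARPin in excess and magnesium and temperature identical. Wait for a steady signal, and include probe-only wells and competition with unlabelled GTP.

Fit a single-site model, using the quadratic form if the probe concentration approaches the dissociation constant. Repeat with independent preparations, and report the values as apparent affinities of DARPin-bound dimers.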